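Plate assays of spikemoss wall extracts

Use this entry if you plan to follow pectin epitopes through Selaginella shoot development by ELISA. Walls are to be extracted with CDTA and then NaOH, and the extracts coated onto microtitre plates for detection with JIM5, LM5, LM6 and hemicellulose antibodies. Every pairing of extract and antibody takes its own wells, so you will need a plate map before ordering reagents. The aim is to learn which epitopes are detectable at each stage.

1. Assign wells to JIM5, LM5 and LM6 for both extracts. This is the decision that matters most. Homogalacturonan, galactan and arabinan signals can come chiefly from NaOH in S. moellendorffii and, on thinner evidence, a second spikemoss. Reading only CDTA wells risks missing most of the signal, on plates just as on arrays.

2. Extract 10 mg of alcohol-insoluble residue in 50 mM CDTA, pH 7.5, and then in 4 M NaOH with 0.1% v/v NaBH4. Keep the supernatants separate, and retain the pellet and some starting material for sugar analysis.

3. Neutralize the alkali extract and coat serial dilutions of each extract, with blanks. Compare unsaturated absorbances per equal starting mass, because saturated wells conceal differences.

4. Add trial LM19 wells beside the JIM5 wells for NaOH. JIM5 still binds spikemoss alkali extracts despite de-esterification, but it does not bind after alkali in every material. LM19 recognizes unesterified homogalacturonan, so use it there if only it responds. Exclude alkali wells from estimates of native methyl-esterification.

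5. For S. moellendorffii, put hemicellulose antibodies on NaOH alone, which yields almost all their signal. For untested species or tissues, pilot them on both extracts, since extraction patterns vary.

6. Confirm unexpected binding by spotting the extract on membranes and pretreating with a dose series of a polymer-specific enzyme. Include buffer controls to distinguish digestion from material simply washing off.

7. Before reporting that a stage has little pectin, determine galacturonic acid in its starting material, extracts and pellet. Most pectic sugars can stay insoluble even after a full day in each solvent, however strong the NaOH wells look.

8. Budget for the extra antibody. Remove a pectin antibody from an extract only once its signal there proves consistently negligible for your species, tissue and protocol. Until then, keep both extracts on the plate map.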